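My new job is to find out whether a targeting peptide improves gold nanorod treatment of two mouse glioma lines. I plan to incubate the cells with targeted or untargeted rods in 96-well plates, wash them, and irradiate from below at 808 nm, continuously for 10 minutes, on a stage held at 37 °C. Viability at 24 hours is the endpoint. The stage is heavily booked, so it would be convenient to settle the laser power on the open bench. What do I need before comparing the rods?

Above all, I need stage time for choosing the power. There are mouse glioma cultures that keep their viability under a given power at room temperature and lose it under the same power at 37 °C, with no particles present. If mine behave that way, I would credit the rods with killing done by the laser, and any advantage of the peptide could be buried.

A quick thermometer check won't replace that work. Plain medium can warm by only about 2 °C on the bench, while a third of that power injures sensitive cells at 37 °C.

So I will proceed in this order.

1. I will seed both lines without rods, using the plates, density and medium volume planned for treatment.
2. I will bring them to 37 °C on the actual stage and expose separate wells to 0.5, 1, 1.5, 2 and 2.5 W for 10 minutes. Unirradiated wells will sit there equally long.
3. At 24 hours, I will express viability relative to each line's unirradiated wells.
4. I will find the first decline in the more sensitive line and choose a power below it. Half a watt can separate a harmless setting from a harmful one, so I won't round up or copy another lab's number.
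5. I will run both rod types at that power, with and without light, keeping untreated and laser-only wells in every experiment.

If the group wants to retain a bench setting, I will first give particle-free wells the full exposure at 37 °C and compare viability and cell number with matched unirradiated wells at 24 hours. If both match, and a repeat agrees, we can keep it. If either drops, I will titrate again, trying roughly a tenth of that power as my lowest setting.

I am booking the stage for the rod-free plates first.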